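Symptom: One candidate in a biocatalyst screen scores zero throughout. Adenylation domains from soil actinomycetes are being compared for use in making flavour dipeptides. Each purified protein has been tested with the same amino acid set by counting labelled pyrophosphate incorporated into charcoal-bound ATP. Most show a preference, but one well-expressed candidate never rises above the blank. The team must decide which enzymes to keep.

Remedy: Keep the candidate until its forward reaction has been tested. A zero in exchange may mean only that adenylation does not reverse. Offer every substrate again overnight with ATP, magnesium and 150 mM hydroxylamine, which traps adenylates as hydroxamates. Acidic ferric chloride reveals these at 540 nm. Accept only signals clearly above both enzyme-free and amino-acid-free controls. Follow up by intact protein MS on a construct with its phosphopantetheinylated carrier. Supply about two equivalents of substrate and ATP, because with an excess some domains add several residues and mask the expected shift.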